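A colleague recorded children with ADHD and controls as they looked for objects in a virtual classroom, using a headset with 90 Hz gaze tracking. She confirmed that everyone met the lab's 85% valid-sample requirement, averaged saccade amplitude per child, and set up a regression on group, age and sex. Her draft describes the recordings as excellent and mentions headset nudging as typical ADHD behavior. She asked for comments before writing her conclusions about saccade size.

The regression needs a companion fit before it can support a claim about eye behavior. Children can all clear the requirement while one group still loses more data. With only a handful of samples per saccade, short dropouts can break large movements into small ones, even when most files are over 99% complete.

She should calculate percent invalid samples for each child during the task, run a rank-sum test between groups, and plot amplitude against that percentage. Above all, she should fit `amplitude ~ group + age + sex + percent_invalid`, keeping loss continuous. That nudging is typical of ADHD is no reason to leave it out, because a nudge that interrupts tracking corrupts the measurement. A stricter cutoff could leave the imbalance in place.

The paper should show both group coefficients and the loss slope with confidence intervals, and confirm that the groups' losses overlap. A difference that holds can be called robust to data loss. One that does not should be described as inseparable from recording quality, without declaring it an artifact, since more severe symptoms may bring more loss.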